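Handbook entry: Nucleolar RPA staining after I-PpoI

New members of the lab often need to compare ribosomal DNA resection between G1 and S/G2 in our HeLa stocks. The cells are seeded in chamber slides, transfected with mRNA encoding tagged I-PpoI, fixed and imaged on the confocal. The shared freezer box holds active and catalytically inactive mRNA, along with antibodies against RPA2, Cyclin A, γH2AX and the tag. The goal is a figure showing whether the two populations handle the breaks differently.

1. **Prepare separate slides for 0, 1, 2, 4 and 6 hours after mRNA addition.** This step largely decides your answer. S/G2 cells account for almost all strong nucleolar RPA up to 2 hours, but G1 cells start gaining it near 4 hours. A lone 6-hour slide looks attractive while understating or erasing the difference, and repeating it does not help.

2. **Designate 1–2 hours as the main comparison.** When material allows just one slide, fix at 2 hours. Caps have mostly formed, so scoring needs no further wait.

3. **Verify equivalent early damage.** Compare γH2AX and tag staining across Cyclin A classes, because poor cutting in G1 would mimic a failure to resect.

4. **Confirm the window in your stock.** The schedule has a small evidence base and varies with cell line. If necessary, move the main comparison to the first sample with clear damage in both classes and S/G2 RPA above background.

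5. **Derive the RPA cutoff from inactive enzyme.** This accounts for staining unrelated to cutting.

6. **Score internal and peripheral nucleolar foci.** Restricting attention to caps misses early events, and a cap can form without demonstrating resection.

7. **Graph each class over time.** Use 100 × (damaged cells with RPA) / (all damaged cells), so that untransfected cells do not dilute the percentage.

8. **Validate the stain.** CtIP siRNA or an MRE11 inhibitor should weaken it, and phospho-RPA2 Ser4/Ser8 should accompany it. These checks tie RPA accumulation to end resection.

9. **Describe early and late samples separately.** Early separation supports stage-dependent prompt resection. Later convergence indicates G1 resection after sustained exposure to the enzyme. Break persistence through recutting is only a proposed cause, since slow G1 processing fits equally well.

10. **Work out a new schedule for other damage.** Different loci and brief treatments such as irradiation need not follow these timings.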